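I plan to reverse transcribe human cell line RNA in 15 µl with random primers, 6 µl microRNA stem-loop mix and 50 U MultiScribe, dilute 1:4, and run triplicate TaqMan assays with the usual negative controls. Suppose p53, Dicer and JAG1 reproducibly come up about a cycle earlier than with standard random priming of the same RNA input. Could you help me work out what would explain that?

A one-cycle advance corresponds to roughly twice as much amplifiable template, unless the PCR itself has changed. Carried-over stem-loop primers could in principle affect amplification, but they would have to improve it by roughly 3% per cycle over 25 cycles in three separate assays. They are diluted twice before cycling, their short overhangs bind poorly at 60°C, and good TaqMan assays already approach doubling. Any interference would more likely delay the signal.

Reverse transcription offers more room for gain, because it usually copies only part of the RNA. Stem-loop primers end in about six to eight unpaired bases, and such short sequences also occur in messenger RNAs. At reverse transcription temperatures, a pool can therefore supply extra priming sites, with base stacking from the stem stabilizing the match. How much this adds depends on the pool and the transcript.

The two protocols may also differ in other ways. If the standard reaction is 20 µl, the same RNA in 15 µl gives about 0.4 cycle through concentration alone. Differences in enzyme concentration, buffer or temperature programme could contribute too.

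The likeliest explanation is more cDNA reaching each PCR, through better reverse transcription yield, plausibly from extra priming, plus any volume effect. To separate these, run identical 15 µl reactions with random primers, stem-loop primers, both and neither. Adding stem-loop mix to finished standard cDNA should leave Cq unchanged, and dilution curves should be parallel. Samples compared for expression should all use the same priming method.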